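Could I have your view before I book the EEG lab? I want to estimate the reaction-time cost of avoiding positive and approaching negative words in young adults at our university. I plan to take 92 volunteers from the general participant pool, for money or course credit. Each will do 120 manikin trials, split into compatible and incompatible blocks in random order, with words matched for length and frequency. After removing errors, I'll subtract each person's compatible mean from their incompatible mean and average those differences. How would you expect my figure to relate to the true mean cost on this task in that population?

My first thought is about who will volunteer. If anxious people are more sensitive to conflict, an unusually anxious sample could inflate the cost. But you are recruiting from the general pool without selecting for anxiety, and your target is young adults at the same university, so their usual anxiety is part of the true mean. Any bias would be the sample's excess anxiety multiplied by its effect on the cost. As a rough illustration, an excess of 0.2 standard deviations and a correlation of 0.2 would shift the estimate by only 0.04 standard deviations of the cost. That is less than half your standard error, and I see no reason to expect a much larger imbalance.

Next I wonder about block order. Practice speeds up the second block, while reversing a learned rule slows it down. Either can noticeably distort one person's difference, but random order spreads these effects across both conditions, so they mostly add scatter. Any remaining asymmetry is part of the cost on this task as you have defined it.

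I also consider the removal of errors. Incompatible blocks will probably produce more of them, so some conflict will appear in accuracy instead of speed. That would matter if errors were frequent, but classifying clearly positive and negative words is easy, and correct-trial latency is the usual definition of this cost. I would simply report error rates alongside it.

I would expect your figure to be an approximately unbiased estimate of the true mean cost, about as likely to fall above it as below. Its standard error will be the standard deviation of the individual differences divided by 9.6. If that deviation were roughly 100 ms, your 95% interval would be about 21 ms either side. I would go ahead with the design as planned.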